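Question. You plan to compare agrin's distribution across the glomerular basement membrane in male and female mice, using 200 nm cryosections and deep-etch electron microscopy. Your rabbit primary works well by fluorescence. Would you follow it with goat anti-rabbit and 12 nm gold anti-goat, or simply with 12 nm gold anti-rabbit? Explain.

Model answer. The probe must travel through a compact medium, and wherever entry is restricted, a plentiful target can respond feebly. A greasy transporter inhibitor, for instance, can seem weak in certain artificial membranes, possibly because it enters them poorly.

Basement membrane probably obstructs gold conjugates. A gold secondary can therefore leave too few particles to reveal a distribution in either sex, however good the fluorescence.

I would use three layers, since an unconjugated bridge improves agrin labelling. After blocking with IgG-free BSA and applying the primary overnight, I would try goat anti-rabbit for two to three hours, then gold anti-goat at 1:15 for two hours, washing between layers. No-primary and no-bridge sections would measure background, and a two-layer section would test the gain.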